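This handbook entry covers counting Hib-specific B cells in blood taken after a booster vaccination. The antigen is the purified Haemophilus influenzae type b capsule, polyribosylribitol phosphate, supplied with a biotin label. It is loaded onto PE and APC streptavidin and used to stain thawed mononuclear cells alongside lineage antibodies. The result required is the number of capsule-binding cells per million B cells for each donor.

Use the standard two-colour stain. A Siglec pre-block is needed when a probe bears sialic acid, as group B Streptococcus capsules do, since the resulting binding survives ordinary gates. The Hib capsule consists of ribose, ribitol and phosphate and offers no such ligand.

1. Make the PE and APC probes separately, quench with biotin and spin out aggregates. This prevents mixed complexes and clumps from creating false double positives.
2. Apply viability dye and Fc block, followed by lineage antibodies. These steps limit nonspecific antibody staining and let you exclude dead cells and monocytes.
3. Set aside an aliquot without probes to show the cells' own fluorescence.
4. Stain with both titrated probes and a streptavidin decoy in a third colour for 30 minutes on ice, then wash. The decoy reveals cells that recognise the scaffold.
5. Divide double-positive, decoy-negative B cells by all live B cells and multiply by one million. Requiring both colours excludes fluorochrome binders.
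6. Check each new lot by pre-incubating cells with unlabelled Hib polysaccharide, which should suppress specific staining.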